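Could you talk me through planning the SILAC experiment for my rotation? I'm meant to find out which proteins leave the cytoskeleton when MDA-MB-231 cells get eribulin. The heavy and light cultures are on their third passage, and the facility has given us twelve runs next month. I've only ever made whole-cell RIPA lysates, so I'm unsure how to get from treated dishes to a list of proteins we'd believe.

I'd compare detergent-resistant fractions from treated and control cells, since RIPA dismantles the microtubules you need to preserve.

1. Confirm over 95% heavy incorporation after at least five doublings, and check arginine-to-proline conversion.
2. Budget one run for that, one pilot, four biological replicates of the cytoskeletal fraction, four matching total lysates and two spares. Swap labels in two replicates.
3. Choose the dose by western in unlabelled cells. Try 1, 10 and 100 nM for two hours, taking the lowest that clearly reduces retained tubulin without detachment.
4. Extract 10 cm dishes for three minutes at 37°C in 80 mM PIPES pH 6.8, 1 mM MgCl2, 1 mM EGTA, 10% glycerol and 0.5% Triton with protease inhibitors. Rinse warm, as cold destroys microtubules, and collect the remainder in SDS buffer.
5. Mix heavy and light by equal cell number, counted from sister dishes. Ask the facility about detergent removal before digestion.
6. Normalise to histones and lamins, require two peptides and quantification in three replicates, and test log ratios with limma at 5% FDR.

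Believe proteins that fall in both label orientations while their totals hold steady. Tubulin should fall, probably with MAP4. Confirm your best hits by western, looking for a matching rise in the soluble fractions, so freeze those too.

Your fraction also contains nuclei, so a protein can leave microtubules without falling. Dynein can even rise after nocodazole by moving to the nuclear envelope. Eribulin may differ, but if dynein and its partners rise, stain extracted cells and check the nuclear rim.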